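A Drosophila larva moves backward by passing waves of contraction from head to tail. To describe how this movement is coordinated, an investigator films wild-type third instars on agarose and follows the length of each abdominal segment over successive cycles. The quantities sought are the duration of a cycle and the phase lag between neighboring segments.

Tie a single filament of dental floss around the thorax and leave it in place during filming. Spontaneous reversals seldom exceed two waves, and a poke soon wears off, whereas continuous constriction induces bouts of 3–10 backward waves. Aim to indent the body without cutting it, and practice first, because the best tightness is not established. On limited evidence, the abdominal phase lags resemble those of the isolated nervous system, making the preparation useful for studying coordination. Describe the crawling as constriction-induced, and do not assume that its speed is natural.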